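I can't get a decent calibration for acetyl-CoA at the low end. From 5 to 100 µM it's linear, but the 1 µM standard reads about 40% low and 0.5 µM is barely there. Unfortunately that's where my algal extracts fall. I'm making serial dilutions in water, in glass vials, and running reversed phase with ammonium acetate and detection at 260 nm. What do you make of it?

My best bet is adsorption to the glass or the steel flow path. Losing a small, roughly fixed amount barely shows at high concentrations but wrecks the bottom standards, and serial dilution compounds it. Make each standard directly from an intermediate stock in low-bind polypropylene, using cold 10 mM ammonium acetate at about pH 5. That also limits the next suspect, thioester hydrolysis in unbuffered water, where glass can raise the pH.

To tell them apart, prepare 1 µM both ways and inject immediately and after four hours. Better recovery in plastic implicates the old preparation, and a growing, earlier CoA peak means hydrolysis. Also compare 2 µL of 10 µM with 20 µL of 1 µM. If both read low, look at the instrument or integration.

Metal binding usually gives tailing and areas that climb with repeat injections. Condition with several 100 µM injections followed by blanks, or switch to 50 to 100 mM potassium phosphate near pH 5, which is fine for UV. If peaks are merely tiny, check the integration threshold and inject 50 µL.

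Then calibrate from 0.25 to 5 µM and check recovery in spiked algal extract, since matrix can mask binding sites and make clean standards misleading. If sensitivity still falls short, freeze-dry and concentrate the extracts fivefold, or move to LC-MS/MS.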